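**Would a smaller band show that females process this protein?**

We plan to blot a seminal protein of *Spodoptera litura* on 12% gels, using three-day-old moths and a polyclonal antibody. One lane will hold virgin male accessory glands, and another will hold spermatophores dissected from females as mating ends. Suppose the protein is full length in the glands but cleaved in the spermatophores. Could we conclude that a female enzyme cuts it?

**Best answer**

Two things change between your lanes: the material leaves storage, and it enters another individual. Whenever those happen together, an alteration could come from the recipient or from something that travelled with the material. Here the protein meets both the female and the rest of the ejaculate, so you could credit her with a cut that the male makes himself. Your result would show only that cleavage occurs during or after transfer.

You need a spermatophore formed away from her, which may be easier than it sounds. In *Spodoptera exigua*, a male whose mate is removed five minutes into copulation goes on to finish his spermatophore externally. At least one accessory gland protein is still cleaved in it, pointing to his own proteases. Why he continues is unknown, so test whether your species does too.

Gently separate a few virgin pairs at five minutes, and keep each male alive in a clean container. If he completes a spermatophore resembling a natural one, snap-freeze it promptly, extract with protease inhibitors and add it as a third lane. Cleavage there would implicate a male enzyme. If your males stop, return to immediate dissection and report the enzyme's source as unresolved.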